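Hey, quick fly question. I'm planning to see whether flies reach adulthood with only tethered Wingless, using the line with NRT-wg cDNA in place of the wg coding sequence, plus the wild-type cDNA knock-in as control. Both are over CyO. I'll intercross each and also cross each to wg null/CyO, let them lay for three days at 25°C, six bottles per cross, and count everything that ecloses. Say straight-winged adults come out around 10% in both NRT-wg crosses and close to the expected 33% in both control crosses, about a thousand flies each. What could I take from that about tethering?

You could conclude that flies can reach adulthood with only tethered Wingless, but that the tethered version carries a substantial cost, with survival roughly a fifth to a quarter of normal.

CyO homozygotes die, so full viability gives one straight-winged fly for every two Curly. Among a thousand adults, 900 Curly siblings would predict about 450 straight-winged flies, and you'd have 100, or about 22% of that expectation. With those numbers, the shortfall is far beyond sampling noise. The wild-type knock-in reaching 33% shows that replacing the coding sequence with a cDNA is not itself the problem.

With only the intercross, I'd wonder whether an unrelated recessive mutation on the NRT-wg chromosome was killing homozygotes. Your cross to the null takes care of that. The independently derived null chromosome would supply a good copy of any such gene and bring the straight-winged class back towards 33%. You get the same 10% there, so the deficit tracks with having NRT-wg as the only source of Wg. The control over the null also shows that one copy of the ordinary cDNA is enough.

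I'd report that NRT-wg supports development to adulthood at about 22% relative viability at 25°C, whether homozygous or over a null, and show the bottle-to-bottle spread. Normal release of Wg is dispensable for making an adult, but tethering makes getting there much less reliable.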